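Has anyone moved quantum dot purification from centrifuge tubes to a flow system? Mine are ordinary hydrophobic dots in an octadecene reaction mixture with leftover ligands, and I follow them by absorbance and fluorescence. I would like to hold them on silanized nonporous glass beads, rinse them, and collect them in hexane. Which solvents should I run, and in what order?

Load your crude with methanol, onto beads already conditioned in methanol. The two liquids stay separate, so the oil films the hydrophobic surface and keeps the dots with it. Under ultraviolet light, the beads themselves should glow.

Avoid starting with ethanol as you might in a tube. It leaves less oil on the beads, and the flocs it makes won't stick unaided.

Taking VE as the volume that flushes 99.5% of a dye pulse, rinse with 2 VE of methanol, then only 0.5 VE of ethanol, the stronger extractant. Finish with hexane.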